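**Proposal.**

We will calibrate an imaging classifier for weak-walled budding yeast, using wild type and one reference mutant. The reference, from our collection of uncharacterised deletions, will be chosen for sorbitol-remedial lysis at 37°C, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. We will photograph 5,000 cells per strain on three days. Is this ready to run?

**Review.** Your selection criteria all rest on the same physiological state. Criteria linked in this way pass or fail together, even when the conclusion is false. In mouse sections, for instance, stains for a repeat protein and for its tag can both be blank although the protein is present, possibly because neither antibody can recognise its folded form.

The shared state here is wall stress. A strain that retains glycerol meets all your criteria through excess turgor, while apparently fortifying its wall. Choose one of those, and the classifier could learn to label reinforced cells as weak.

Please qualify the reference before imaging. Suspend washed log-phase cells in water at A600 0.7 and record lysis with 150 µg/ml Zymolyase 20T, including wild-type and enzyme-free samples. Assay intracellular glycerol, using fps1Δ as the high control. Also test whether deleting GPD1 and GPD2 together relieves the phenotypes. Accept a strain as wall-defective only if it digests rapidly, has normal glycerol and is not suppressed.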